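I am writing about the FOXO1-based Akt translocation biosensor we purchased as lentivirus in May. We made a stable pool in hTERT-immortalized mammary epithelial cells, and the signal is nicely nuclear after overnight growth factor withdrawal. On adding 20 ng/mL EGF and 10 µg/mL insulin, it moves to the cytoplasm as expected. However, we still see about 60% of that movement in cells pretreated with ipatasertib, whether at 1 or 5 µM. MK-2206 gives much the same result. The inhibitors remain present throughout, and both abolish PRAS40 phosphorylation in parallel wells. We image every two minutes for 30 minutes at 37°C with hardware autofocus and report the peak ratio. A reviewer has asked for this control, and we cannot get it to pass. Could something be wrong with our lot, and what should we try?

A faulty lot is unlikely, since the sensor localizes and responds properly. My best bet is that you are measuring too early. In starved mammary epithelial cells given EGF plus insulin, FOXO1 sensors can take about an hour to become specific for Akt, probably because other kinases drive some early export. Your inhibitors are working, given that both abolish PRAS40 phosphorylation and raising the dose changes nothing.

For the reviewer's control, record for six hours with vehicle, each inhibitor and a medium-only addition to catch handling effects. Expect inhibited cells to rise briefly, then fall to or below the medium-only trace, while vehicle cells stay high. Timing may differ in your line, so start scoring once both drugs suppress the response. Replace the peak with each cell's baseline-subtracted median or area under the curve over, say, 90 to 360 minutes, and show full traces. For first-hour Akt activity, use your PRAS40 blot.

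If the movement persists, your strong stimulus may be saturating the sensor so that a little kinase activity gives substantial export. Try insulin alone at 1 to 100 nM (you currently use about 1.7 µM) or IGF-1 at 1 to 10 ng/mL, and choose the lowest dose giving clear export. Less likely, EGF-induced shape changes are distorting the ratio, so check that nuclear intensity really falls and the masks still fit.

Which kinase drives the early export is uncertain. One candidate is SGK, which is also activated downstream of PI3K and phosphorylates FOXO1 at sites shared with Akt. Hydrocortisone, present in most mammary epithelial media, induces SGK1, so omit it during withdrawal. Another is EGF-driven ERK/RSK signaling.

If the reviewer asks, you can separate these on one plate. Test EGF alone, insulin alone and both, each after a 60-minute pretreatment with vehicle, 1 µM MK-2206, 1 µM pictilisib, MK-2206 plus an SGK inhibitor (10 µM GSK650394), or MK-2206 plus 100 nM trametinib. A block by pictilisib and the SGK combination implicates SGK, which you can support by blotting for phospho-NDRG1 (Thr346) persisting under Akt inhibition. An EGF-specific remainder removed by trametinib implicates the ERK pathway.

If nothing blocks the movement even in the later window, send us the traces and lot number, and test a sensor with its Akt sites mutated to alanine to see whether the movement needs those sites.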